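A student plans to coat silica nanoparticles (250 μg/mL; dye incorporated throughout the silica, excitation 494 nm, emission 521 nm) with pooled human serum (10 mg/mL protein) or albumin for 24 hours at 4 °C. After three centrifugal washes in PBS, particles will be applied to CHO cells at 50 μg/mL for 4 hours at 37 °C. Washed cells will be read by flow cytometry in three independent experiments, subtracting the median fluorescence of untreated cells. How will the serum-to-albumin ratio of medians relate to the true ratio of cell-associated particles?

Let's write each cell's signal as autofluorescence plus particle number times brightness per particle. Subtracting untreated cells deals with the first term, so we need to ask whether brightness cancels between the coatings.

Could serum and albumin alter brightness differently? They could if the dye were exposed on the surface, but ours is spread through the silica. Quenching by protein needs contact or near contact, which most dye molecules cannot make, and a thin protein layer absorbs almost nothing at 494 or 521 nm. To fake a twofold uptake difference, one coat would have to halve the emission relative to the other. We would expect a rough difference of a few percent.

The wavelengths suggest a fluorescein-type dye, so we might also worry about dimming in acidic endosomes. However, the matrix offers some protection, and both preparations share the same core and should reach broadly similar compartments over four hours. Most of that dimming should cancel.

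We therefore expect the serum-to-albumin ratio of background-subtracted medians to approximate the true ratio of cell-associated particles in a typical cell, counting both internalised particles and those still bound to the surface after washing.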